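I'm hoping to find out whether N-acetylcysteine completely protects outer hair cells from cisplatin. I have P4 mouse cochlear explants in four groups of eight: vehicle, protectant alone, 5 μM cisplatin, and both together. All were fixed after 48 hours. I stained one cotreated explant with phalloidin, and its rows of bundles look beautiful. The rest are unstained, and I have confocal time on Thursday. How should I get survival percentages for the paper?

Those rows need checking from underneath. Cisplatin can leave a bundle, even with its cuticular plate, in place after the cell body is gone. Such decapitation affects somewhere around five to ten percent of cells, which could be the whole difference between partial and complete protection.

1. Stain all four groups with phalloidin plus an antibody to myosin VIIa, so that you can see bodies as well as bundles.
2. Choose the same sites in every explant, for example a 220 μm stretch 20% of the way in from each end. Analyze the two sites separately, since damage can vary along the cochlea.
3. Collect stacks from the bundle tips to below the cell bodies. Score coded files one plane at a time, because flattening a stack can put a stray bundle on top of the cell next door.
4. Keep three tallies: bundle with body, bundle without body, and body without bundle. Only the first counts as intact survival, and this rule matters most. Give the third its own column, as those cells may be injured but alive.
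5. Compute 100 × mean treated intact count / mean vehicle intact count for each group and site.
6. Work out d, the fraction of bundles that have no body, for each group. Intact survival equals bundle-based survival × (1 − treated d) / (1 − vehicle d). If bundles suggested 98%, with d at 0.05 after cotreatment and zero in vehicle, intact survival would be about 93%.

Use your own values of d. The typical rate is poorly pinned down, and your protectant might change it. If you end up with phalloidin images only, call the outcome bundles remaining as a percentage of control, and say that it may modestly overstate survival. Even with both labels, limit your claim to cells intact at 48 hours, since staining cannot show whether they work or will last.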